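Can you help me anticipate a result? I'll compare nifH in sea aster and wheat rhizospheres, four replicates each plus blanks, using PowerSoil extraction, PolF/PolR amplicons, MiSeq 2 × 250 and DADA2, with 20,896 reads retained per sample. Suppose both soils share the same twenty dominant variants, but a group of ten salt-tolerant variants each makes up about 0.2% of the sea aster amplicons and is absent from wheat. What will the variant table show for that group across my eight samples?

I'll start with the counts. At 0.2% of 20,896 reads, each variant should get about 42 reads per sea aster sample, with a sampling standard deviation of about 6.5. Missing one through read sampling alone is essentially impossible.

Next I wonder whether methods built around ordinary soils and 16S amplicons suit this material. Extraction and PCR rely on cells lysing, inhibitors washing out and primers matching. Saline soil and divergent nifH sequences could strain those assumptions, but the 0.2% is already a share of the amplicons, so those biases have been paid. Read merging relies on sufficient overlap, and a PolF/PolR product of about 360 bases leaves roughly 140 bases of it with 2 × 250 reads, enough for normal trimming.

DADA2 relies on true sequences recurring more often than errors could explain. It learns its error rates from the run, so that logic carries over to a protein-coding gene. Could it absorb a rare variant into a dominant one? That is mainly a danger for a variant one base away from a very abundant sequence. Even a parent with 2,000 reads would typically generate only a few copies of any particular substitution, as a rough estimate, which is well below 42. Chimera removal could discard a variant that happens to be an exact splice of two commoner ones, but that would hardly remove all ten.

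So I expect the table to show all ten variants, or very nearly all, in each of the four sea aster samples, at roughly 30–55 reads apiece, with more scatter if the plants differ. Together they should total about 420 reads, or 2%, per sample. The four wheat samples and the blanks should show zeros, apart from a possible stray read, and the twenty dominant variants should appear in all eight samples.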